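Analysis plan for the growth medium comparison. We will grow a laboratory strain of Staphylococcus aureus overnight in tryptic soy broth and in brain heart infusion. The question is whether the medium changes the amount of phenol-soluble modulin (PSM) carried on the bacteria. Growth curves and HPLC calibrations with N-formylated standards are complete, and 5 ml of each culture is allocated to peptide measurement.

The customary preparation would digest each pellet with lysostaphin, add CHAPS and clear the extract, but this recovers less PSM than washing undigested cells with the same detergent. Material released by lysis may bind the peptides and remove them during centrifugation, although this has not been demonstrated.

Our primary outcome will therefore come from intact cells. Pellets will be vortexed in 300 µl of 6 M guanidine hydrochloride for 10 minutes and spun at about 20,000g for 5 minutes. Supernatants will be dried, cleaned up with 40% acetonitrile and assayed by HPLC. Each peptide mass will be divided by culture volume × fraction carried forward × fraction injected. Spent medium will be assayed separately to detect redistribution.

SDS-PAGE of equal cell equivalents should show fewer bands in washes than in a lysed control. That control will supply neither a total nor an intracellular estimate by subtraction. Since the evidence for the loss is narrow, we will measure its size in our strain using a divided pellet from each broth.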